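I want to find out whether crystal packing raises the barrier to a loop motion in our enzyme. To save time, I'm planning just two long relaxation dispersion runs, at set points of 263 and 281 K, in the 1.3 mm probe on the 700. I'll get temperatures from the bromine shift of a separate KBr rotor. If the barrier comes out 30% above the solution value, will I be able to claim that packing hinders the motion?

I won't on that calibration alone. With two points, my barrier scales almost inversely with the temperature gap. Under these conditions, KBr T1 can give a gap half again as wide as the shift does, and absolute readings can differ by around 10 K. Switching scales could erase my whole 30%. Labs don't all find the same thing, so I need numbers from our probe.

I'll anchor the shift at a known temperature without using T1, add a middle set point, and read both consecutively after equilibration, at slow and working speeds. Repeating the first point will expose drift. If the temperatures agree and the gaps also agree, my calibration stays.

Failing that, I'll review referencing and fits, then run neat methanol with identical probe, set points, spinning and flow. I'll convert its hydroxyl–methyl separation Δ, in ppm, to kelvin with 409.0 − 36.54Δ − 21.85Δ², work with the gap it supports, and disclose the mismatch. If no pair agrees, I'll report the range of barriers and claim an increase only if every scale shows one.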